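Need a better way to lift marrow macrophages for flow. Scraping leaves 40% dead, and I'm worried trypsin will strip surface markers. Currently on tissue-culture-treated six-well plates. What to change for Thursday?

Switch to cold PBS with EDTA, and if you can still choose the plates, use non-treated ones. Macrophages grip tissue-culture plastic very tightly but release much more easily from bacterial-grade polystyrene.

- If you haven't plated yet, seed about one million cells per well in non-treated six-well plates. On Thursday, rinse twice with calcium- and magnesium-free PBS, add 1 to 2 mL of cold PBS with 5 mM EDTA, and leave on ice for 10 to 20 minutes. Pipette them off once they round up.
- If they're already on treated plates, leave them there and use 1 mL of Accutase for 10 to 20 minutes at 37°C, since EDTA alone often leaves many behind. Collect into cold medium and repeat if needed.
- For stubborn cells, use a soft cell lifter gently after they have rounded.

Accutase is gentler than trypsin but can reduce some markers, including F4/80, CD163 and CD206. Before Thursday, compare it with EDTA on two spare wells for yield, viability and staining. If a key marker drops, use EDTA and the lifter.

Collect into polypropylene tubes, spin at 300 g for five minutes, and keep everything cold in buffer with 2% FBS and 2 mM EDTA. Include Fc block and a viability dye, and check the emptied wells, because leaving the stickiest cells behind can bias your results.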